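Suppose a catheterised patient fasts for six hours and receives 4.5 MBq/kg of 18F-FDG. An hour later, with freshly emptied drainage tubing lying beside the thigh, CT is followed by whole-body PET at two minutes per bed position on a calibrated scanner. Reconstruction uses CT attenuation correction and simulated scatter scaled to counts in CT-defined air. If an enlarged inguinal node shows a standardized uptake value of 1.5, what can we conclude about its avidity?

My first question is whether the tubing stays empty. Urine arrives at roughly 1 mL per minute, and a lumen of about 7 mm holds 0.4 mL per centimetre. In the roughly 2–15 minutes between CT and the pelvic PET frames, enough can arrive to fill 5–40 cm. CT therefore records air inside a thin wall, easily classed as outside the body, where PET later sees radioactive urine.

Next I want to compare activities. A 70 kg patient receives 315 MBq, and urine at an hour might contain roughly 50–300 kBq/mL, against about 3 kBq/mL for an SUV of 1. Five millilitres then holds around 0.25–1.5 MBq, with little attenuation along many lines of response. The neighbouring section of thighs holds perhaps 10–15 MBq, but most of its photon pairs are attenuated, and only a fraction appear as scatter outside the body. The tubing's counts could thus rival the tails used for scaling.

The algorithm would treat those counts as scatter, inflate its estimate and subtract too much from the same slices, which probably include the groin. If scatter is normally about half as large as the true signal, overestimating it by 50% removes roughly a quarter of the average signal, and weakly active regions can lose much more. Partial-volume loss also lowers the reading, but should be modest in an enlarged node.

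I can't conclude that this node has low avidity. The 1.5 is likely to be an underestimate, by an amount that can't be recovered from the number alone. I would look for hot tubing on the uncorrected images and a cold band on the corrected ones, then reconstruct with the tubing excluded from the tail fit or with limited or absolute scatter scaling. Failing that, I would repeat the pelvic acquisition with the tubing flushed, clamped and routed away.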